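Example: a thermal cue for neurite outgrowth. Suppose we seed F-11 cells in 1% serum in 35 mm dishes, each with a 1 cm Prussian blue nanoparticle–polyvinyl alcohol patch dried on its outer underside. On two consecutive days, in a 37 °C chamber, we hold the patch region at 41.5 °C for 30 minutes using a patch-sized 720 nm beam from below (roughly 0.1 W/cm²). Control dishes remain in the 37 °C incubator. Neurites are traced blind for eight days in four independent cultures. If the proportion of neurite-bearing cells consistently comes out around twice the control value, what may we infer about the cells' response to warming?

My first thought is what reaches the cells besides heat. The Prussian blue and polyvinyl alcohol sit outside the dish, so neither can supply iron or alter adhesion, and polystyrene is stable at 41.5 °C.

Light can get through, and red light can influence neurite growth. The incident dose is roughly 180 J/cm² per session, but Prussian blue absorbs strongly at 720 nm, so the cells receive only part of it. That wavelength also falls between the bands usually associated with photostimulation. The leftover light would have to produce a lasting doubling, which seems much less likely than an effect of a 4.5 °C rise, enough to engage heat-shock signalling.

I also wonder about the chamber, since controls stay in the incubator. Medium can lose carbon dioxide and water, but two half-hour spells in a lidded dish should cause small, brief changes. Low serum promotes differentiation itself, but both groups share it.

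I would infer that brief, repeated warming most likely promotes neurite formation in F-11 cells, roughly doubling the neurite-bearing fraction under these conditions. This doesn't identify the heat sensor or establish functional maturation. An illuminated dish without a patch would confirm that light and handling contribute little.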